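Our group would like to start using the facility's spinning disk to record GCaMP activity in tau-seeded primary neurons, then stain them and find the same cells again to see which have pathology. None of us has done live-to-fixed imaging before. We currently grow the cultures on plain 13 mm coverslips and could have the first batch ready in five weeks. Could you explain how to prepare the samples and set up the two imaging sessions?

I'd switch to 35 mm gridded glass-bottom dishes (#1.5), which make finding cells again much easier. Five weeks is enough if you rehearse on a spare culture now.

1. Coat with poly-D-lysine and plate at your usual density. Add AAV-synapsin-jGCaMP8m or GCaMP6s around DIV 5, seed around DIV 7, and include unseeded controls.

2. Image around DIV 21 at 37°C, with CO2 or HEPES-buffered medium, after ten minutes of settling. Start with 20x, low 488 nm power and 10 frames per second for three to five minutes per field.

3. Save stage positions and a brightfield image of the grid for each field, and mark the dish's orientation.

4. Fix immediately in 4% paraformaldehyde for 15 minutes, then permeabilise with 0.1% Triton. Avoid methanol, which quenches GCaMP.

5. Stain with AT8 or MC1 in far red, plus anti-GFP and DAPI. Pipette gently, because neurons peel easily, and leave them in PBS.

6. Find the same squares with the same objective, take z-stacks, and align them to the averaged live image using BigWarp in Fiji. Score pathology blind to activity.

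In P301S transgenic neurons, cells without inclusions may have diffuse or punctate AT8, so compare their activity with unseeded controls. This varies between systems, so pilot the stain on seeded and unseeded dishes. If AT8 separates them, score those cells as a third class. Otherwise, score inclusions with MC1.

If your neurons dislike the dishes, use gridded coverslips in a live chamber, remembering that mounting can mirror the image. Book both sessions together, and ask us to confirm the incubation setup beforehand.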